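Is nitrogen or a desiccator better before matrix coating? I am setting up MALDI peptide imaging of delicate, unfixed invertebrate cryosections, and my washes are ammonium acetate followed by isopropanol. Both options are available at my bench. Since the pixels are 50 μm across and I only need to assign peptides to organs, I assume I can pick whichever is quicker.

Take the sections directly from isopropanol into a critical point dryer, keeping them covered with solvent. Purge thoroughly with liquid CO₂, spend four minutes above 1200 psi and 31 °C, and let the pressure down slowly without cooling. Both your options drag a meniscus through fragile tissue, which can tear it enough to matter at 50 μm. Going supercritical minimizes this and leaves neuropeptides detectable where they belong. That rests on qualitative planarian evidence, so compare photographs and peptide maps of neighboring sections. Tissue that tolerates ordinary drying needs no change.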